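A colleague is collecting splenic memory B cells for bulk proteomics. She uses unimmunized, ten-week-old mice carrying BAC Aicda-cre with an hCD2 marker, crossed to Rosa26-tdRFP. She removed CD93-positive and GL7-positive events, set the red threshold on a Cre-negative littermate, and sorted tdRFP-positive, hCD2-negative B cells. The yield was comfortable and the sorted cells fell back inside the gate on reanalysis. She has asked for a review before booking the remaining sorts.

First measure how many transitional T2 cells are already red in each mouse. Call that fraction b, call the red fraction of mature non-germinal-center cells f, and calculate b/f. Assuming stable labeling and equal survival, this approximates the share of her labeled mature cells explained by development. Near one, the label says little about memory.

Developing B cells can make enough Cre to recombine the reporter without staining for hCD2. They then mature into red naive cells, which can make up most of this gate in young mice. Her CD93 exclusion leaves those descendants in, and a Cre-negative littermate cannot reveal them.

She should rebuild the sort around independent evidence of memory:

1. Take live singlets that are dump⁻CD19⁺B220⁺CD138⁻. Put CD3 in the dump, since some T cells are red.
2. Narrow to CD93⁻CD43⁻, then CD38⁺GL7⁻, then tdRFP⁺hCD2⁻. This is only the parent population.
3. Collect IgM⁻IgD⁻ cells as switched memory, preferably confirming IgG or IgA.
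4. If unswitched memory matters, remove marginal zone cells and collect IgM⁺ cells bearing CD73, CD80 or PD-L2 in another tube. State that memory lacking these markers is lost.
5. Meet the protein requirement by pooling spleens, keeping the gate tight. She could also immunize, wait at least four weeks and include an antigen probe.
6. Sequence the JH4 intron from the sorted cells, unlabeled naive cells and germinal center cells. Compare the proportion of sequences with mutations, because a few heavily mutated ones can lift the mean. This demonstrates enrichment without establishing purity.

The yield will fall sharply, but the present sort risks producing a largely naive proteome. Not every laboratory sees the same background, and weaker reporters or tamoxifen-pulsed Cre may give much less. She should check b/f in her colony and repeat it whenever the driver, reporter or age changes.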